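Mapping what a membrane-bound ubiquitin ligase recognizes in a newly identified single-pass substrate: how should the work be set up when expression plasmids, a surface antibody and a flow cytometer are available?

I would build a quantitative downregulation assay, locate the required region with chimeras, then scan it. Cotransfect substrate with a ligase plasmid that also expresses GFP, ideally into cells lacking the substrate. Start with 500 ng total DNA per well of a 24-well plate and stain at 24 to 48 hours. In matched GFP gates, divide median staining with active ligase by that with a catalytically dead version, separately for every construct. Titrate the ligase to just below maximal effect, since excess hides partial defects.

Next, swap the stalk, transmembrane segment and tail reciprocally with an insensitive protein, preserving the antibody epitope or adding an extracellular tag. Keep tail lysines available so that losing ubiquitin acceptors doesn't masquerade as losing recognition. Also replace the hydrophobic segment with polyvaline of equal length, keeping its boundary anchors, because a foreign helix or point mutation can interfere even when the native sequence isn't needed. If sensitivity persists, the replaced side chains are dispensable, so focus on the flanking regions. Resistance with normal surface expression supports a sequence requirement.

Scan implicated soluble regions in blocks of three alanines. Within the membrane, use single leucine or phenylalanine substitutions, which often disrupt packing where alanine does little, and plot the hits on a helical wheel. At a true recognition site, expect most other nonpolar substitutions to impair downregulation too. Run three independent transfections, and distrust mutants that barely reach the surface.

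Test resistant mutants for ubiquitination and for co-immunoprecipitation in digitonin, then try transferring sensitivity to the insensitive protein. If the swaps implicate several regions, a pooled mutational library with sorting and sequencing becomes worth the extra effort.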